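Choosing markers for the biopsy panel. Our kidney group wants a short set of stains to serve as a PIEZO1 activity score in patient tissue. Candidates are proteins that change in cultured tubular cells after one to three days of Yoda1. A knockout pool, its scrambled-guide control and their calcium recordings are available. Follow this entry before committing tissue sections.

1. Test every candidate in both lines against time-matched vehicle, in three independent runs. Slow Yoda1 effects often need PIEZO1, but reports conflict, and calcium loss cannot vouch for them.
2. Divide each marker's knockout log fold change by its control log fold change, and report uncertainty. Keep strong responders near zero, or the score may reflect other drug actions.
3. Check leftover responses in validated null clones before labeling them off-target, because pools can harbor functional cells.
4. Verify finalists under mechanical stimulation, since Yoda1 findings may not transfer.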